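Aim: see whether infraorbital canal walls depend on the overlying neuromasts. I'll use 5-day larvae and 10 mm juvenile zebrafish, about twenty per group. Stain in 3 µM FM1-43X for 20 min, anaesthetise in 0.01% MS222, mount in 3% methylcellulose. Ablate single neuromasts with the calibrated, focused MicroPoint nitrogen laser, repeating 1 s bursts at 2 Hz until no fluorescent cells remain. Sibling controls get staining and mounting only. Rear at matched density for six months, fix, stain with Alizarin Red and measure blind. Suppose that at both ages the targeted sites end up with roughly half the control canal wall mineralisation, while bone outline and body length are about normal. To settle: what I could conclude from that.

Your controls receive no laser exposure, so the main alternative to consider is damage to bone-forming tissue beneath the neuromast. That is conceivable in 10 mm juveniles, where ossification is beginning nearby. However, a calibrated, focused beam concentrates injury within a small, superficial target, and at five days the infraorbital bones are still weeks from forming. Collateral injury would have to persist through extensive growth in a highly regenerative animal, produce a similar deficit at both ages, and affect the canal wall while sparing the bone outline. That is less likely than an effect of damaging the neuromast. Firing the same pulses at adjacent skin would test it directly.

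FM1-43X also marks mainly hair cells, so loss of fluorescence does not prove that the whole organ is gone. Surviving support cells can regenerate it. This would tend to weaken your effect, but it limits what you can say about the mineralisation that remains.

You could reasonably conclude that normal canal wall mineralisation depends locally on intact overlying neuromasts, while the overall bone outline is largely insensitive to their ablation. You could not identify the responsible neuromast cell type or signal, or call the remaining half neuromast-independent without checking for regeneration.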